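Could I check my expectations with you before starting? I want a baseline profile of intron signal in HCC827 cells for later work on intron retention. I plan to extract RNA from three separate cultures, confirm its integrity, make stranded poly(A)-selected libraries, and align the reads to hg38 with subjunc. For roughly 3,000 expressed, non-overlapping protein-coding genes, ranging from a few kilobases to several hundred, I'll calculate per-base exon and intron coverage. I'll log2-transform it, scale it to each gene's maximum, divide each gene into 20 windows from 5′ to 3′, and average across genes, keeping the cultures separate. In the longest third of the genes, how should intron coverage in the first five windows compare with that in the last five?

I start by asking what the oligo(dT) beads do besides removing ribosomal RNA. They select transcripts that have reached the 3′ end and acquired a tail, discarding most nascent chains and excised introns. Total RNA would favour 5′ introns because nascent chains begin there, but these libraries largely lose that contribution. At roughly 2 to 3 kb per minute, a 100 kb gene takes over half an hour to transcribe, so its early introns are usually gone before polyadenylation, while late introns may remain.

Extraction and mixing also break RNA, and the beads keep only the tailed piece. Good ribosomal integrity tells me little about precursors tens of kilobases long, so this adds a substantial bias in the same direction.

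Could the beads capture A-rich intronic stretches and restore 5′ signal? They will capture some, but I expect scattered peaks that raise the background without reversing a trend across about a thousand genes. Log transformation and scaling will compress the gradient while preserving its direction.

I therefore expect lower intron coverage in the first five windows than in the last five in all three cultures, with a stronger rise than in short genes. That slope reflects selection and splicing timing, so it should not be read as greater 3′ intron retention. I would compare each intron with itself across conditions, and add rRNA-depleted libraries if position matters.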